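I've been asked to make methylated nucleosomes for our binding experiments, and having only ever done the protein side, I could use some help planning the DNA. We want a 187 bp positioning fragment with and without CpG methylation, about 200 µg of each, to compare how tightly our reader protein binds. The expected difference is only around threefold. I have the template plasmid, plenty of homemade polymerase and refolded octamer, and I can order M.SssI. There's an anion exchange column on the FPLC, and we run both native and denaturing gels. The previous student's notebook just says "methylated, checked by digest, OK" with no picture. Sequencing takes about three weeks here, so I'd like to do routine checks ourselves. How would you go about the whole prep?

I'd make one large PCR batch, purify it, then split it for M.SssI and mock treatment. With only a threefold effect expected, you need near-complete methylation and otherwise identical samples.

Aim for 700 µg to cover losses. Yields of 20 to 40 µg/ml are typical, so test 1 ml, then scale to about three plates of 100 µl reactions. Start with 0.5 µM each primer, 0.2 mM each dNTP, 5 ng plasmid per well and 30 cycles. Pool and run on the anion exchanger in Tris, pH 8, with a shallow 0.3 to 1 M NaCl gradient. Check fractions by native PAGE and ethanol precipitate the clean ones.

Methylate half at 50 to 100 ng/µl with about 2 units of M.SssI per µg and 320 µM fresh SAM at 37 °C. SAM decays, so replenish it after four hours, then leave overnight. Clean up and repeat, ordering enough enzyme for a possible third round. Treat the other half identically without SAM. Phenol extract and precipitate both, since leftover enzyme binds DNA.

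For routine checks, choose a methylation-sensitive enzyme with sites in your fragment, such as HpaII, HhaI, BstUI or Eco72I, and ideally use two. Digest 200 ng of each prep and run native PAGE beside uncut DNA. The mock should cut completely and the methylated DNA stay intact. Include 10 ng of digested mock to show that you could detect 5% cutting, and save the picture. If you see cutting, methylate again.

Digests sample only some CpGs and can miss hemimethylation, so send the first batch for bisulfite sequencing while you carry on. Eco72I at 1.8 units per pmol for 16 hours cuts very roughly half of hemimethylated DNA, so 5% cutting at one site could mean about 10% incomplete methylation. That fraction varies with enzyme and conditions, so calibrate with hemimethylated oligo duplexes if you need a number.

Finally, try small assemblies at octamer to DNA ratios of 0.8 to 1.4, dialysing gradually from 2 M to 250 mM KCl, then into low-salt buffer. Scale up both side by side and check for one matching native band. Keep free DNA below about 5%, because your reader may prefer it to nucleosomes.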